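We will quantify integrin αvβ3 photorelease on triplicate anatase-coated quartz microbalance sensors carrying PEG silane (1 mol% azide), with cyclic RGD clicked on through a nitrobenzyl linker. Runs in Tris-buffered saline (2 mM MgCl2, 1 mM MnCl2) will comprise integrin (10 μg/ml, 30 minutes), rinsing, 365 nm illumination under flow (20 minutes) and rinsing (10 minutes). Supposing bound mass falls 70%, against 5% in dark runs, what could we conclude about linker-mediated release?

A 70% loss against 5% in the dark would show that illumination removes material, but we could not attribute that loss to linker cleavage. The anatase gives light a second way to release the integrin.

Anatase is a photocatalyst with a band gap of about 3.2 eV, so it absorbs below roughly 385 nm. At 365 nm in aerated buffer, it generates oxidising holes and reactive oxygen species directly beneath the PEG silane. That layer is only a few nanometres thick, and one break anywhere along a tether frees its RGD and any integrin held by it. Tris will scavenge some diffusing radicals, but cannot be relied on to protect molecules attached to the oxide. Twenty minutes at an intensity sufficient to cleave nitrobenzyl groups could therefore cause a substantial share of the loss through coating damage.

The dark runs measure only spontaneous dissociation and wash-off, since both light-driven routes are inactive in them. The size of the drop cannot separate the routes either, as the departing protein could dominate the signal in both.

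We will therefore add sensors carrying cyclic RGD on a photostable linker, matched for integrin loading and light dose. We will also illuminate PEG-coated sensors without integrin, looking for loss of coating mass and increased nonspecific protein adsorption afterwards. All masses will be read from settled, lamp-off baselines, because illumination itself can shift the resonance frequency.

If the photostable sensors lose close to 5% and the PEG remains protein-resistant, we can assign the roughly 65 percentage point excess to linker cleavage. If they lose much more, we will move to silica-coated sensors or add a dense insulating barrier over the anatase, then repeat the comparison. Until then, the result will be reported as UV-induced mass loss, with the linker's contribution undetermined.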